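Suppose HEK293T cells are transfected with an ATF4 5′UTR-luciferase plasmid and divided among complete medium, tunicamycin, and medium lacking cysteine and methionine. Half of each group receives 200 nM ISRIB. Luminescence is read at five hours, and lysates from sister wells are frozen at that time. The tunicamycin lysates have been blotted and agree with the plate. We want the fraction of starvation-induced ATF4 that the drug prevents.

Any readout has a resting level U. Stress adds an increment D, giving S = U + D. If the drug prevents a fraction f of that increment, the treated signal is I = U + (1 − f)D. Subtraction gives S − I = fD, so

f = (S − I)/(S − U).

Now consider what produces D. For luciferase, it reflects translation through the ATF4 leader, possibly constrained by amino acid supply. For endogenous ATF4, it also reflects the gene's transcription and the protein's degradation. Nothing forces the two values of f to be equal, and equality under tunicamycin does not imply equality under starvation. In starved cells, the reporter's f can reach one while the protein's f stays lower, although the responsible mechanism and the size of the gap are unknown.

The uncertainty in f also scales roughly as noise divided by D. Starvation makes the reporter's D small, so apparent completeness is weak evidence.

Therefore, check the reporter's fold induction, blot the frozen fed and starved lysates, and compute f for each readout. State both, and take the blot's value as the answer.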